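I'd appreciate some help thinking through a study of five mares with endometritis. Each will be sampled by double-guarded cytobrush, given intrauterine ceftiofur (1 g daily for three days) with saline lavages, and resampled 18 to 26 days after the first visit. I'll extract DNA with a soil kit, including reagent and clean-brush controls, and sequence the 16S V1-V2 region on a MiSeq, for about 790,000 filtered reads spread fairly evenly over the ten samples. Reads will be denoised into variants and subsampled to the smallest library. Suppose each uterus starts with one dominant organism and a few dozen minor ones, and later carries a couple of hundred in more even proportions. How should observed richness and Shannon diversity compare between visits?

Observed richness depends on whether enough reads reach the rare organisms, so the first question is whether the dominant organism could hide the rest. The run provides about 79,000 reads per sample, and with fairly even libraries, subsampling will discard few of them. Even if one organism takes 95% of the initial reads, roughly 4,000 remain for a few dozen others, or around a hundred each. The later samples would average several hundred reads per organism. A few very rare members may be missed, but far too few to create or erase a severalfold difference.

Contamination deserves more attention, because a treated uterus may yield little bacterial DNA, and reagent background can then resemble a rich, even community. To explain the change, it would have to supply most of the later variants. The reagent and clean-brush controls should reveal background on that scale, and the double guard limits vaginal carryover. Variants characteristic of the controls should be removed before subsampling, but given that the later community is really present, contamination should only add modestly to its count.

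Finally, variants are not exactly organisms. One bacterium can carry several distinct 16S copies, and the V1-V2 primers amplify some taxa poorly. These effects shift the absolute numbers at both visits, but splitting the dominant organism into a handful of variants cannot close a gap between dozens and hundreds. Denoising also keeps its sequencing errors from appearing as many rare taxa.

Both measures should therefore be clearly higher at the second visit. Observed richness should rise from a few dozen variants to around two hundred. Shannon diversity, which gains from both richness and evenness, should rise from roughly 0.5 to 1.5 up to roughly 4 to 5 in natural log units, depending on the actual proportions. Without untreated mares, the change cannot be assigned specifically to ceftiofur rather than lavage, cycle stage or spontaneous recovery.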